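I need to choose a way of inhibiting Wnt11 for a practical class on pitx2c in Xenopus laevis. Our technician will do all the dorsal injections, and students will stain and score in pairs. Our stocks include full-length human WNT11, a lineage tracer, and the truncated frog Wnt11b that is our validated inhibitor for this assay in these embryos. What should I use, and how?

Beginners' injection damage would be the usual concern, but your technician's involvement removes it.

With a shortened protein, I would ask whether its endpoint has been tested or merely inferred from a relative. Inferred ends can disappoint. Human WNT11 cut at the frog site is weak and probably unstable, and the 12-residue shortening that improves it weakens the frog protein. A new ortholog therefore calls for several trial lengths. Your frog construct is already validated in the very system the class will use, so nothing is being transferred.

Use it unchanged. Have its capped mRNA injected at your established dose with the tracer, keep control siblings, and ask students to record pitx2c as left, right, bilateral or absent.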